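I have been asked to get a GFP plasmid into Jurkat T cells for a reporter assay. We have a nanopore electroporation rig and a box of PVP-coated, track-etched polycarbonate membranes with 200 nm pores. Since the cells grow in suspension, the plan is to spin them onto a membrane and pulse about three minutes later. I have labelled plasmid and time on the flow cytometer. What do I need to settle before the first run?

The surface comes first. I could assume that spinning presses the cells tightly over the pores, but a seal probably also requires adhesion, and mine get only three minutes. INS-1 beta cells handled this way take up very little plasmid on bare or PVP-coated polycarbonate, and dramatically more on alumina. Fibronectin is no dependable shortcut, though the evidence there is thin.

I will have some membranes coated with about 12 nm of alumina by atomic layer deposition at 90 °C, which leaves pores of about 176 nm. Then I will run coated and stock membranes side by side, spinning at 200g for one minute and keeping my real delay and identical pulses. I will read the plasmid label immediately, with untreated cells as background. If uptake is poor, I will look for clumping before touching the voltage.

Jurkat cells adhere weakly, and the benefit may not carry over from beta cells, so this pilot decides what I use. I will also reseed a known number and measure GFP and absolute counts at 48 hours, including cells pulsed without plasmid.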